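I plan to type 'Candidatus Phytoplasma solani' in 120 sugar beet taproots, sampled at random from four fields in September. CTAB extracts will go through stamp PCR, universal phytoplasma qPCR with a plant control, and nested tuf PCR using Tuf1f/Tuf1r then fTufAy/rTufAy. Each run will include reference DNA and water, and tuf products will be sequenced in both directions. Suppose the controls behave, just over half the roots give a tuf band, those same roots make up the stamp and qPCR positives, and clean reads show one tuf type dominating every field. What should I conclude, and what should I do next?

My first worry with a nested PCR would be carryover, since one stray amplicon could produce the same sequence in every field. That fits poorly here. The water controls are clean, and the same roots are positive by stamp PCR and qPCR, which amplify other loci. Transfer of genomic DNA during extraction could fool all three assays, but it would have to be extensive and consistently strong enough for the less sensitive test, so I think it unlikely.

Could one type dominate simply because my tuf primers miss others? If so, I would expect roots that are positive by universal qPCR but lack a tuf band, and there are none. The plant control also argues against failed extraction or gross inhibition in the negatives, although very low titres could still escape. Clean reads in both directions make balanced mixed infections unlikely, while leaving room for minor variants that would not change which type dominates.

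The pattern is therefore probably real, and the risk lies in how much I read into it. Because tuf is conserved, a single strain spreading across all four fields and several distinct strains sharing one allele would give me exactly the same reads. Those possibilities imply different things about sources, and more tuf sequencing cannot separate them. The stamp gene is much more variable, but so far I have used it only as a band. Nor does a tuf type establish a vector, a reservoir plant or the cause of any symptoms.

I will conclude that just over half the sampled roots carried detectable 'Ca. P. solani' in September, with one tuf type predominating in these four fields, and report prevalence by field with confidence intervals. The detection work needs no repeating. Next I will sequence the stamp products I already have, across all four fields and including any minority tuf types, before saying anything about a single dominant strain.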